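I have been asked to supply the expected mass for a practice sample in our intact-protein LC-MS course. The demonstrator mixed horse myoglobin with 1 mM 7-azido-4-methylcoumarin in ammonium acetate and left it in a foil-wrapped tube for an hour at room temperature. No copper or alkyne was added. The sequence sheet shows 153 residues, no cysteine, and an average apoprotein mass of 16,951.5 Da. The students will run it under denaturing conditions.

Could the dye alone change the mass? An aryl azide at millimolar concentration can do so within an hour when the protein offers a reactive free thiol. In that case I would allow for a sulfenamide at the azide mass minus 28.01 Da and for sulfur loss at −32.06 Da. This sequence contains no cysteine, though, so there is no thiol to attack the azide, and neither entry belongs on the answer sheet. The heme will dissociate during the denaturing run as usual. I will give the students unmodified apomyoglobin at 16,951.5 Da.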